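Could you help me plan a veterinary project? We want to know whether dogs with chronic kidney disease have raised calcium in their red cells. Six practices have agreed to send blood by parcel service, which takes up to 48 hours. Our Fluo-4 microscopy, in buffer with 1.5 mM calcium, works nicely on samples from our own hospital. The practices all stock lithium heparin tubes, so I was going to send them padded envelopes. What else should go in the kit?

Send citrate-phosphate-dextrose-adenine (CPDA) tubes and insulated boxes for shipping at 4°C. In unchilled heparin or EDTA, red cells run short of energy and start admitting calcium, which could pass for kidney disease. Protecting their fuel and membranes seems more important than preserving plasma calcium. In human blood, chelation scarcely affects fresh readings, and either CPDA or refrigeration buys about three days.

Have practices fill the tubes completely, chill them immediately, keep them off the ice packs and enclose a healthy dog's blood handled alike. Wash and load with glucose and calcium, then image at a fixed time after any calcium overshoot has leveled off. Check for lost fragile cells using percent hemolysis = 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin.

Even the human evidence is sparse and varies between labs, so test this in dogs first. Measure sick and healthy animals' blood fresh and daily for three days, chilled and occasionally shaken. Divide by each dog's fresh reading. If drift rivals your expected effect, bring the dogs to your hospital.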